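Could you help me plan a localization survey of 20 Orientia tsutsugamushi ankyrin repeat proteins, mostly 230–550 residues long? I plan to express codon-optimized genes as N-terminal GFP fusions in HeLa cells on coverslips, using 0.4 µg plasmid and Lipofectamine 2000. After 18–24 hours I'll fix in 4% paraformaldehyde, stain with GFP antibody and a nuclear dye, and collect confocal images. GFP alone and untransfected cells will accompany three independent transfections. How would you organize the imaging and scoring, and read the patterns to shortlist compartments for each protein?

The main design question is whether GFP could misdirect these proteins. An N-terminal tag can mask a signal peptide or mitochondrial presequence, but Anks are thought to reach the host cytosol from the bacterium and to localize mainly through binding surfaces or internal signals. Your orientation also leaves the C-terminal F-box found in many of them free. Ordinary GFP variants seldom cause aggregation at modest expression, so the design suits a compartment shortlist.

Set the background threshold with untransfected cells, and use GFP alone as the reference for diffuse nuclear and cytoplasmic signal. Choose fields in the nuclear channel and collect short, unsaturated z-stacks, recording any changes in settings. Aim for roughly 50 expressing cells per construct per transfection, using low to moderate expressers and excluding dividing or dying cells.

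Code the images and score them blind. For each cell, record the main pattern, any secondary pattern and the background-subtracted nuclear-to-cytoplasmic ratio. Report the percentage in each category for each transfection, treating transfections as your replicates. Your fusions will be roughly 50–90 kDa and will enter the nucleus passively much more slowly than free GFP, so nuclear enrichment is more informative than exclusion.

Shortlist the one or two compartments whose patterns recur in all three transfections, using this key:

| Pattern | Candidate compartment | Follow-up marker |
|---|---|---|
| Diffuse outside the nucleus | Cytosol | None needed |
| Enriched over DNA | Nucleus | Existing dye |
| Network with a nuclear rim | Endoplasmic reticulum | Calnexin |
| Compact ribbon beside the nucleus | Golgi | GM130 |
| Scattered puncta or rings | Endosomes or lysosomes | EEA1, LAMP1 |
| Threads and short rods | Mitochondria | TOM20 |
| Cell outline or fibres | Plasma membrane or cytoskeleton | Wheat germ agglutinin, phalloidin, tubulin |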